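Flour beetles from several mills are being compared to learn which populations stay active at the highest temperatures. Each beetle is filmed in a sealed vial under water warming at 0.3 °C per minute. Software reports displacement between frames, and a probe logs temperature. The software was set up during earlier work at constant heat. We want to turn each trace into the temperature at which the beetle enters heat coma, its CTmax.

Write the recorded signal as s(t) = m(t) + n(t), where m is movement and n is noise. Movement ends at time c. The software reports L, the last time s exceeds a threshold h. At ramp rate r, the temperature error is r × (L − c).

If the final twitches fall below h and nothing follows, L precedes c. This can make static knockdown much too early.

Now suppose each of N time bins after coma has a probability p of noise exceeding h. Treating bins as independent, the chance of at least one false detection is 1 − (1 − p)^N. For illustration, p = 0.02 and N = 100 give about 87%. Any such detection puts L after c, however many twitches were missed. Ten minutes late means 3 °C too high here.

A threshold chosen at constant heat need not keep p small in warming water, where bubbles may form. Overestimation is therefore likelier, even if static scores ran early. This explanation is inferred from limited evidence in flies, so the sign must be measured for each assay:

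1. Estimate h from the maximum signal of dead beetles over the whole ramp, checking whether noise rises with temperature.
2. Using 15-second bins for both controls and live beetles, sum activity, subtract h, and set negatives to zero.
3. Plot activity against measured temperature, and view the footage wherever L falls well after the collapse.
4. Hand-score a subset from every mill and assay. Calculate automated minus manual values, and test method and method-by-mill effects.
5. Score the last midline crossing, using the same body landmark for both methods, and count beetles that never cross.
6. Compare total distance moved, which can expose differences that L misses.

Because p depends on the rig, no universal correction follows. Unvalidated endpoints remain relative measures.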